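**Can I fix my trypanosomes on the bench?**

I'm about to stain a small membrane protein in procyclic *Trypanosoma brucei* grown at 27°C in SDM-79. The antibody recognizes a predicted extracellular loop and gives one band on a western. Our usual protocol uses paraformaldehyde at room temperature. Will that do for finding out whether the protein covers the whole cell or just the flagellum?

**Best answer**

Fixing without chilling is standard, though it has a weakness in bloodstream forms, where it seems to cross-link the VSG coat over short proteins and hide them even after Triton. Those cells should be cooled, washed and fixed at 0°C. Yours are procyclics, which have no VSG, so that reason for changing the protocol does not apply. Go ahead at room temperature. Stain with and without detergent, include a secondary-only slide and ideally cells lacking the target, and compare the flagellum with the cell body as you normally would.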